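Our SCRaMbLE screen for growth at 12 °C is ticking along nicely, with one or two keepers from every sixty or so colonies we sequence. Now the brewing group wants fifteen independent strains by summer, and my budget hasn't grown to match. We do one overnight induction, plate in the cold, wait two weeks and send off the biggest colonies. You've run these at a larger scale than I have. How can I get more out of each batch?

Put a cheap screen before sequencing, since colony size on one plate is a weak guide to heritable cold tolerance or rearrangement.

- Check your existing genomes. If many are unrearranged, as is plausible, add a ReSCuES reporter, which Cre flips from Ura+ to Leu+, and select in the cold without leucine to enrich for rearranged cells.
- Split each batch into 20 to 24 separate inductions and keep one winner from each, which ensures independence.
- Compare 4 and 8 hours of induction with overnight, scoring switching and viability, since long inductions can favour cells that have escaped Cre.
- Passage each pool two or three times at 12 °C before plating to enrich faster growers.
- Restreak candidates, lose the Cre plasmid, and retest in triplicate against the parent in cold wort.
- Prioritise confirmed winners with PCRTag or junction changes, but keep strong negatives, since PCR misses duplications.

Then sequence one per pool, roughly a third of your current bill.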